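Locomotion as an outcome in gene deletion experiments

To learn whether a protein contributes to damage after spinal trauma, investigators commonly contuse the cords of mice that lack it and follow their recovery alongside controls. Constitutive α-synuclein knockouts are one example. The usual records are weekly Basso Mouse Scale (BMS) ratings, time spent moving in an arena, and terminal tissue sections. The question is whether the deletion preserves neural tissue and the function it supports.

A walking score reflects both the circuitry that survives and the drive that it receives. Contusion probably makes stepping more reliant on descending dopamine, exposing a weakness that intact knockouts compensate for. They can therefore finish some two BMS points lower while retaining more axons and moving just as much.

A direct receptor agonist helps separate these influences because it bypasses dopamine release. At one and two weeks after injury, score both genotypes, give the D1/D5 agonist SKF-81297 intraperitoneally at 1 mg/kg, and have the same blinded raters score again 15 minutes later. Subtract each animal's first score from its second, and note whether it reaches plantar stepping (BMS 4 or above). Record ten minutes of movement with and without drug.

Short-lived improvement restricted to knockouts, without extra activity, points to underdriven circuits. Equal gains suggest nonspecific facilitation, and no gain leaves the cause open. Because the procedure has had little validation, include randomized vehicle groups. Plot recovery from drug-free scores only, and assess protection through axon and neuron counts.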